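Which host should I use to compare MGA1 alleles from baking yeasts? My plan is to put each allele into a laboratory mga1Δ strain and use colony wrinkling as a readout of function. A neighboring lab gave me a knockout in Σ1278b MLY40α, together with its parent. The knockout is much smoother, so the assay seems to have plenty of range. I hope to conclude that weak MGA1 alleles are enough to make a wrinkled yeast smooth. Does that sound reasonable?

Much of that range probably depends on a second broken gene. MLY40α has a nonsense change in RIM15 (1216G>T) that its supposed congenic partner, MLY41a, lacks. The parent still wrinkles almost normally, but mga1Δ and tpk2Δ, which otherwise have little effect, become strong. A weak allele could thus give smooth colonies in your host without being sufficient to do so, and the parental control would never tell you.

Establish what MGA1 does alone before testing alleles.

1. Verify the host. Sequence RIM15, and inspect any genome data for frameshifts or early stops. If the pair's diploid has been sequenced, its heterozygous sites identify parental differences.
2. Rebuild mga1Δ in confirmed RIM15⁺ cells, most easily MLY41a. This is the essential step. If you cannot get that strain, correct the stop or cross it out, then check the sequence. Record the gift as rim15 mga1Δ.
3. Hold lineage, ploidy and mating type constant. This lineage's diploids are largely smooth, and being MATα causes a modest loss of complexity of its own.
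4. Should the a and α knockouts differ, cross your RIM15⁺ knockout with a rim15Δ of the opposite mating type bearing another marker. Dissect tetrads, and sort the four genotypes by mating type.
5. Plate several segregants per class at the same time on yeast extract and peptone agar containing 0.5% glucose. Score them blind after six days. For each mating type, calculate loss as the wild-type score minus the mutant score. Synergy means loss(double) > loss(mga1Δ) + loss(rim15Δ).

Ranked scores make that inequality a rough guide, and support for the interaction comes from qualitative scoring. Check it by supplying intact RIM15 to the double mutant, which should wrinkle much like the single knockout again.

You can still compare alleles in the sensitized host if you describe it that way. Their effects in baking strains would need testing in those strains.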